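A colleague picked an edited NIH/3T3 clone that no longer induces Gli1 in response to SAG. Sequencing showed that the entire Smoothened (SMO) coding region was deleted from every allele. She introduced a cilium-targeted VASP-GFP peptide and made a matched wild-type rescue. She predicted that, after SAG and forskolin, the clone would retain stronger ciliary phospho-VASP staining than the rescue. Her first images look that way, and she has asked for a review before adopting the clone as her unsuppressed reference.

These images arise because forskolin raises cAMP, which activates protein kinase A (PKA), which in turn phosphorylates the VASP peptide in cilia. Active SMO restrains PKA and dims the stain, while GFP records how much peptide is present. Gli1 induction lies several steps further downstream.

Predicting a bright stain from absent Gli1 induction is unsafe when a mutant SMO protein remains in the cell. The W622A/R632A/R633A protein cannot drive transcription but still dims the reporter. It is A635S, designed so that PKA treats the pseudosubstrate as a substrate, that impairs the dimming. With such proteins, the two outcomes have to be predicted and tested individually.

Her clone has no SMO coding sequence, so there is no protein left to suppress the reporter. Her prediction is sound, and she needs no point-mutant controls to justify it. She should finish the routine measurement.

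1. She should expose ciliated cultures of the clone and rescue to 100 nM SAG for 24 hours, then to 100 nM forskolin for 15 minutes before fixation.
2. She should titrate forskolin to the middle of its response range and show that H89 blocks the response.
3. She should draw ciliary masks from GFP sum projections and enlarge them by roughly ten pixels to obtain background rings.
4. In both channels, she should subtract the ring mean from the ciliary mean, then divide corrected phospho-VASP by corrected GFP.
5. She should compare means from independent biological replicates, since cilia on one coverslip share a preparation.

If the clone stays above the rescue, she can adopt it as her reference for ciliary PKA. This pattern has not been equally clear in every laboratory, and it may differ at endogenous SMO levels, so she should confirm the gap with her own replicates.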